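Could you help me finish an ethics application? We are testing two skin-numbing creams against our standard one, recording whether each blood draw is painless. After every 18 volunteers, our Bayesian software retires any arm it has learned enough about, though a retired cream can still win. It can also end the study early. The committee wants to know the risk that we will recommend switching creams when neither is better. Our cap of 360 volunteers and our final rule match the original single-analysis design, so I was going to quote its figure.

That figure may understate your risk. Retiring arms by expected loss can raise familywise error even at full enrolment, probably by preserving a cream's lucky start.

Confirm that the original design has adequate power and error to spare. Then simulate three identical creams with retirement on and early stopping off. Delay the first review, 18 volunteers at a time, until false recommendations meet your target. Recheck power, and only afterwards pick the largest stopping threshold satisfying both requirements. Give the committee the error rate from fresh simulations of that finished design.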